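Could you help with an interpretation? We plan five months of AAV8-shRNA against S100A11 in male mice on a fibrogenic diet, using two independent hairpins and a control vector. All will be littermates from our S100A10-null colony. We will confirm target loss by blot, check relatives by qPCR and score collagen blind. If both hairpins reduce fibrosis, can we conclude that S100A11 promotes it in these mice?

You would be checking a long treatment's specificity through RNA, which can stay level while a related protein dwindles. For that to mislead, though, the relative must be present in controls and lost with treatment.

The known candidate is S100A10. Sustained S100A11 knockdown can deplete that protein unseen by qPCR, and since its loss reduces fibrosis, the benefit may be inflated. Results across labs are mixed, so check by liver blot if you ever move to wild-type mice.

Your animals have no S100A10 to lose, so its depletion cannot separate the groups. Go ahead as planned. If both hairpins agree, conclude that S100A11 promotes fibrosis on this background.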